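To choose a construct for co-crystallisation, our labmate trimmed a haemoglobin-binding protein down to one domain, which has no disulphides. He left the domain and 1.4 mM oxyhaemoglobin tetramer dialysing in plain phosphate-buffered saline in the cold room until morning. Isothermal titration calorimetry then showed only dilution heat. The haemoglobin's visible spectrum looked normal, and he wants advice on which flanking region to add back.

The short construct may be perfectly adequate. Concentrated oxyhaemoglobin left overnight without reductant can stop binding, even at 4 °C. Oxidation of side chains is the likely, though unproven, explanation, and a normal haem spectrum cannot exclude it. Before recloning, he should prepare both proteins anew, include 1 mM β-mercaptoethanol throughout dialysis, and titrate again. Another route is to gel-filter fresh proteins into one buffer and immediately inject 600–800 μM domain into 20–40 μM haemoglobin. Either experiment, with its own blank subtracted, gives a sounder basis for choosing boundaries.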